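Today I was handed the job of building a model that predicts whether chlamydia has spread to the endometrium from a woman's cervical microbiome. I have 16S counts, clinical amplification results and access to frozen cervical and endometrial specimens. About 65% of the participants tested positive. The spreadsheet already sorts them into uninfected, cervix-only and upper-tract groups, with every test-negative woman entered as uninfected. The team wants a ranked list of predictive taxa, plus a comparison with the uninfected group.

Before fitting anything, I need to search the "uninfected" libraries for Chlamydia trachomatis reads and get those women retested. First I'll make sure our reference database can assign the organism.

Could I dismiss such reads as cross-talk, given that the diagnostic needs far fewer organisms? No, because it only saw its own swab. The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p of 0.65, sensitivity Se of 0.95 and specificity Sp near 1, I get about one in twelve. Most women with reads could thus be infected, and some might have the very upper-tract spread I'm supposed to predict.

I'll request replicate, pathogen-specific qPCR on separate cervical and endometrial extractions. Since the evidence for expecting confirmation is slim, I'll add blanks and women negative by both methods, and distrust the result if they amplify similarly.

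Confirmed women become infected, with endometrial status assigned separately. Anyone whose endometrium remains unresolved stays in the infected-versus-uninfected comparison but leaves the spread model. Diagnostic positives without reads stay positive. Finally, I'll rerun the ranking under the original labels to see what changes.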